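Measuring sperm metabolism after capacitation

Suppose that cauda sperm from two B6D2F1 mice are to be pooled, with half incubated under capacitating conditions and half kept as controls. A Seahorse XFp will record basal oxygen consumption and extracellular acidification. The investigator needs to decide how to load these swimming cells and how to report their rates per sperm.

Although motile cells might seem to need anchoring, neither group does. About 8 × 10⁶ sperm suspended in each 200 µl well give steady rates from the third cycle, and oxygen recovers completely between readings. Confirm both features in a pilot.

Only the 2 µl measuring chamber is read, so rate per sperm equals measured rate / (post-run sperm per µl × 2 µl). The equation assumes even dispersion, and cells resting beneath the sensor would inflate the answer. Inspect for settling before mixing to count. Once the pilot passes, assay both groups in suspension.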